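It is easy to call a fly gene essential when both silencing it and cutting it in body cells leave adults immobile. Flies that inherit no working copy may nevertheless be healthy. Many insults sicken flies, so the two methods possibly produce separate artifacts that look alike.

In neurons, two blockers can both indicate that a calcium rise comes entirely from internal stores, although calcium also enters from outside. Both are read in cell bodies, and the entry probably occurs on the branches. In each example, apparently separate tests lean on one fallible observation.

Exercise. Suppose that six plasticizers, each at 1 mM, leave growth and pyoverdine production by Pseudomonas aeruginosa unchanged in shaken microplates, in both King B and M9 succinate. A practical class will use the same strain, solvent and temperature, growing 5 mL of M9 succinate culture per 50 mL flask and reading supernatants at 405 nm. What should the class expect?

Solution. All the earlier evidence comes through one arrangement, and results that share a limitation agree whether or not they hold elsewhere. The two media correspond to the two blockers, and the microplate to the cell body. Wells probably restrict oxygen enough to depress control production and obscure inhibition, so predicting six more negatives would be overconfident.

The class may well see reductions. Compounds that look inactive in plates can lower pyoverdine in flasks by roughly a quarter to four-fifths, although the evidence is too thin to say how often. The flat screen cannot identify which will respond, so test all six in the tenth-filled flasks at about 180 rpm, beside matched plates. Use three biological replicates, subtract compound-only blanks, divide by culture density, and compare each treatment with its own vessel's solvent control before calling it ineffective.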